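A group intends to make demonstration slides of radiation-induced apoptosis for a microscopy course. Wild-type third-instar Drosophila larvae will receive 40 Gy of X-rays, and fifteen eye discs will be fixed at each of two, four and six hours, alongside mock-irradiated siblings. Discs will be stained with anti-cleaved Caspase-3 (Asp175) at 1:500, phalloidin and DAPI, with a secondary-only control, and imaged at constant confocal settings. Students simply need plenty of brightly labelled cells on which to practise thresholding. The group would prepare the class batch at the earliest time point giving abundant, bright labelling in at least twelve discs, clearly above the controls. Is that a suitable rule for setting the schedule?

The antibody was raised against the cleaved end of human caspase-3, and these are fly discs. Does the feature it recognizes carry over? The fly effector caspases DrICE and Dcp-1 have related cleavage regions, and antibodies of this kind are routinely used to label dying cells in imaginal discs. The signal in flies can include other proteins dependent on the initiator caspase Dronc, so it cannot be assigned to a single enzyme. That would matter for a mechanistic claim, but students practising thresholding only need bright objects against a darker background.

Does the dose suit the animal? Forty grays would be enormous for a mammal, but it is a conventional dose for inducing apoptosis in third-instar larvae. Wild-type eye discs have an intact p53 response and many proliferating cells, and death ordinarily becomes prominent within a few hours. Two hours may be early, while four and six should fall within the strong response.

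Could something else be mistaken for success? Eye discs have some developmental cell death, but the mock-irradiated siblings show that baseline. The secondary-only control reveals autofluorescence and nonspecific secondary binding, and constant confocal settings keep the comparison fair. A weak antibody lot or an unsuitable dilution remains possible, yet either would fail the brightness requirement before anyone prepared the class batch.

That leaves the choice of the earliest passing time, which might precede the peak. Missing the peak costs nothing if labelling is already abundant, and earlier discs may have less fragmented debris to confuse beginners. Twelve of fifteen is not a precise estimate of the success rate, but it shows adequate consistency for teaching material, where an occasional poor disc can be passed over.

The rule tests the very property the course needs, using the same tissue and stain the students will see. It is suitable, and the group should set the schedule by it as proposed.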